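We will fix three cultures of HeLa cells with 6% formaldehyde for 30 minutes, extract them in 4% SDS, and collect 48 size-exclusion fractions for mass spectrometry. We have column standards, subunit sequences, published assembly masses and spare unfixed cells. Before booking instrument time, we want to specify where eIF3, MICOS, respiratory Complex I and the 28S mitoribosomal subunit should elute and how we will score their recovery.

Expected positions. We expect eIF3 and MICOS to elute early, but 28S proteins and most Complex I proteins to elute late, as monomers. Assembly mass is a poor guide unless subunits are covalently joined, because SDS releases the rest. Even heavy fixation can fail for complexes in or facing the mitochondrial matrix.

Compartment checks. We will establish crosslinking separately for each compartment. Our formaldehyde titration blots will include MICOS and a known matrix complex, since tubulin and GAPDH represent only the cytosol.

Scoring. We will calibrate in the 0.2% SDS running buffer and divide each peak's apparent mass by its monomer mass. Ratios near one throughout a complex will be scored as dissociation, however well its profiles correlate. Void peaks and ratios of about two or less will not support interactions.

Fallback. We will separate the unfixed cells natively. Complexes intact only there will be reported as probably undercrosslinked and analyzed from the native profiles. This also checks our matrix prediction, which has limited evidence behind it.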